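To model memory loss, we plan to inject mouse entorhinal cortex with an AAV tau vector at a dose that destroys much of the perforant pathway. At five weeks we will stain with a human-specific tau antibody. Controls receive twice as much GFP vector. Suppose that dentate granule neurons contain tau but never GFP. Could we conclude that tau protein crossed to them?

Confusion with mouse tau is the usual worry, but the antibody recognises only the human protein. More serious is that the treatment wrecks the structure under study, while the control spares it. Damage can then pass for a specific action. Removing inhibition from mouse hypothalamic neurons, for example, can slowly kill them, probably by overexcitation, so obesity credited to altered signalling may reflect a lesion.

Here, dying terminals may release vector, letting granule neurons make their own tau. Counting them would overstate transfer, and might account for all of it.

Vector release is unproven but is a leading explanation. The GFP control cannot favour protein transfer, even at double dose, because GFP too can appear downstream once the pathway degenerates. Add mice given GFP vector with the toxic tau dose, matching capsid, promoter, timing and total particles between the GFP groups. If GFP reaches granule neurons only in these mice, treat the spread as nonspecific. Meanwhile, report only that target neurons contained tau after degeneration.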